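Adding an inhibitor to blood stem cell cultures is meant to reveal whether they need a pathway. Yet compounds that lower interferon signalling curb expansion in an albumin-free medium and seem inert in an albumin-containing one. Inflammatory cytokines there possibly supply the missing stimulus, though albumin may also soak up the drug.

Knocking out COSMC, a protein that helps a sugar-building enzyme fold, is similarly meant to remove one sugar structure from human cells. Traces can persist, probably thanks to a related folding helper. In each case, a reserve route would make the disabled one look less necessary.

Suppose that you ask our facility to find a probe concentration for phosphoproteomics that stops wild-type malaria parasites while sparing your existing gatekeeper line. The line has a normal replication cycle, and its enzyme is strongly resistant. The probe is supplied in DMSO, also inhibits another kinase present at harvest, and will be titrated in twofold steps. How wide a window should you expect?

A normal cycle tells us that the work gets done, but not which enzyme does it. Your mutant could be only half as active, with the other kinase acting as the reserve, like the cytokines or the second helper. Because your probe blocks that reserve too, the window could be narrow, absent or reversed, tempting you to abandon the right target. This explanation is inferred from inhibitor responses for just one kinase.

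Please supply measurements of mutant and wild-type activity on a separate substrate, corrected for enzyme amount. ATP consumption won't do, because it includes autophosphorylation. Also send a selective inhibitor of the suspected reserve, and a second target inhibitor that spares it and that the mutant enzyme resists. We will plate both beside your probe and an unrelated drug. A compensating line should be hypersensitive to the reserve's inhibitor, but not to the sparing or unrelated compound.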